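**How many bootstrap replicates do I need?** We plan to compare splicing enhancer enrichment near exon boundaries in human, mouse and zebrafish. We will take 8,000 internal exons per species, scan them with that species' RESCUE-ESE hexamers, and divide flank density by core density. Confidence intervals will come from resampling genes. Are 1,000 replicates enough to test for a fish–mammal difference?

**Best answer.** Look first at what the resampling holds fixed. Each group has its own measuring tool, itself the output of a prediction. Any quirk in such a tool recurs in every replicate, so you can get a tight interval around a difference between tools.

Your tools are the hexamer lists. About nine-tenths of the zebrafish list is not shared with human, and that portion is C-rich and A-poor, unlike many verified enhancers. The list favours amino acids that are avoided near zebrafish boundaries, although those boundaries closely resemble mammalian ones. It will probably understate or reverse enrichment, suggesting that fish organise their enhancers differently. Dividing by the core won't rescue it.

A thousand replicates is reasonable once you have validated the lists. Compare the base composition of shared and species-specific motifs with coding sequence and verified enhancers. Then, using no motifs, regress each amino acid's frequency on distance over codons 2 to 34 from each boundary. Rank-correlate these slopes with how strongly the list represents each amino acid. You want a negative value, but expect a positive one for zebrafish.

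Where a list fails and the species' slopes agree, scan everything with the human list and again with the shared motifs. Neither is proven in fish, so repeat the correlation on both first. Bootstrap only differences that survive both scans.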